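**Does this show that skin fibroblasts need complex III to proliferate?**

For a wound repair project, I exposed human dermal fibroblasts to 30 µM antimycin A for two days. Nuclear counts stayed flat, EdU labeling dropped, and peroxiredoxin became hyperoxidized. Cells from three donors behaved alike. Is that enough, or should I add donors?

**Best answer**

Add antimycin lots first, because extra donors would still receive the same fermentation-derived mixture. In rat H9c2 cells, high-dose arrest can belong to a single lot, while peroxiredoxin hyperoxidation appears regardless. That evidence is narrow, and your fibroblasts may really be sensitive, so check directly.

Titrate roughly three lots from at least two vendors together with vehicle, and compare growth lot by lot. Confirm that oxygen consumption stays inhibited. Credit complex III only if every lot stops proliferation at respiration-blocking doses, preferably with myxothiazol giving the same answer.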